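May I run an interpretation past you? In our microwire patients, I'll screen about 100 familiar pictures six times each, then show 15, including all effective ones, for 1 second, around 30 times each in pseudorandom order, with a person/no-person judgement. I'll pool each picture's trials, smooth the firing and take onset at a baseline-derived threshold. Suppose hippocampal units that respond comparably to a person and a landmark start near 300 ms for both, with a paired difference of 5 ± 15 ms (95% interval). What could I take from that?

Let me think about what the pairing buys you. Each unit is compared with itself, with the same baseline and comparable response strength, so the threshold should treat both pictures alike.

I do wonder about pooling 30 repetitions, since hippocampal responses can weaken with repetition and their onset may drift. But both pictures are familiar, were screened equally and are interleaved for about the same number of trials. Habituation could nudge the shared 300 ms figure, but it should largely cancel in the difference. To hide a real gap, it would have to affect one category more, by just enough to offset that gap, and nothing here suggests that.

Your interval runs from −10 to +20 ms, which is narrow beside a 300 ms latency and excludes an average delay of several tens of milliseconds for either category.

So I'd take it at face value: in these units, during this task, responses to people and landmarks begin at essentially the same time, with any average difference no more than about 20 ms.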